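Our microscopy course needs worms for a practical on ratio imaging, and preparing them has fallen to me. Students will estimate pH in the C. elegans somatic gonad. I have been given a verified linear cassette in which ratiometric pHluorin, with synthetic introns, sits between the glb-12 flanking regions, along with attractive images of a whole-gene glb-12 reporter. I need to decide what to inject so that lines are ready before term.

Those images came from a gene with its native introns. Without them, the glb-12 flanks will leave my students a dark somatic gonad, whatever synthetic introns pHluorin carries. I can keep the cassette and put the missing pieces in the needle. I will purify short genomic PCR products covering intron 1, introns 2 plus 3, and intron 4, then add each at 2–6 ng/µL to the marker and 50 ng/µL cassette. The improvement is unquantified, so I will compare gonad fluorescence against fragment-free lines before choosing the class strain.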